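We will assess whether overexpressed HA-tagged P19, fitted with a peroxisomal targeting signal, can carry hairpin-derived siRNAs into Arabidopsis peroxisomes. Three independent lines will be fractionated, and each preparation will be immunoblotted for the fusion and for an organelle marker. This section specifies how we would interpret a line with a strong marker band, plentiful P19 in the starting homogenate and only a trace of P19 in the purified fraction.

The usual reading would be failed import, but that can discard a working line. Such fusions can deliver small RNA in Arabidopsis while barely appearing in peroxisomes, even with an antibody against the protein itself.

We will therefore fractionate a signal-free line in parallel, verify similar marker levels, and probe both fractions for an siRNA present in both lines' total RNA. Fusion blots will receive more protein than marker blots. If neither cargo nor fusion is detectable, import will be scored as unproven. If cargo arrives only with the signal, the line will be retained.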